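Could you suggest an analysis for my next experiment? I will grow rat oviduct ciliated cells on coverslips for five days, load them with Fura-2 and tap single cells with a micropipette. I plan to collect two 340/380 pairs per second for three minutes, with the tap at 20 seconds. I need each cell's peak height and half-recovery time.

Start with three minutes of imaging without a tap. The channels can decline at different rates, and a fixed baseline counts the resulting ratio drift as response, distorting both your measurements. Plot that recording before and after subtracting background. If appreciable drift persists, try an exponential first: fit D(t) = a·exp(−bt) to the whole-field ratio in the pre-tap frames alone, then multiply each trace by D(0)/D(t). Adopt this only if fitting the untapped recording's first 20 seconds predicts its remainder. Otherwise, track down the source before quoting either number.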